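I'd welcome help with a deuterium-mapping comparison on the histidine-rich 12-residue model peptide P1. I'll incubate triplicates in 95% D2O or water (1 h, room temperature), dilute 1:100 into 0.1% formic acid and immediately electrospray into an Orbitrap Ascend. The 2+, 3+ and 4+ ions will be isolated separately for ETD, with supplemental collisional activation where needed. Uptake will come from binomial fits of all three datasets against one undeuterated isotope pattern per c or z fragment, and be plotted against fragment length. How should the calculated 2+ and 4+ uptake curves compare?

The detail that matters is using one undeuterated pattern per fragment for all three charge states. ETD fragments that remain associated can transfer a hydrogen atom, usually from c to z, giving c ions 1 Da lighter and z ions 1 Da heavier. This is common for 2+ precursors, especially when supplemental activation is needed to separate the products, and much less so for 4+ precursors, whose fragments repel each other.

A binomial fit will read that shift as deuterium, since an extra hydrogen and an H-to-D substitution differ by only about 1.5 mDa. If the transferred fraction differed by 40 percentage points, for example, the error would be roughly 0.4 deuterons. That is substantial when P1 retains only a few overall and its short c ions carry almost none. Triplicates won't average it away.

The calculated curves should therefore disagree even if the true labelling is identical. This effect pushes the 2+ c-ion curve below the 4+ curve and the 2+ z-ion curve above it, by amounts that vary with cleavage site. With a 4+ reference, short c ions from 2+ may fit poorly or appear to have zero or negative uptake.

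Use your water samples to make a separate reference for each fragment, charge state and activation setting. Only then assess remaining differences for scrambling, which raises N-terminal deuterium and could have been masked by this error.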